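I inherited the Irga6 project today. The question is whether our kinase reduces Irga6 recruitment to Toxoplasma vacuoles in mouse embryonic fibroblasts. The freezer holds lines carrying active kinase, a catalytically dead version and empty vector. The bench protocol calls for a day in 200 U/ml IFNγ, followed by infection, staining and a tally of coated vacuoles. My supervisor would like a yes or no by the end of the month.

Could I believe a no? That much interferon might swamp the kinase with Irga6, and my tally would treat thin coats like thick ones. I'll first dilute IFNγ down to 0.1 U/ml in control cells and find the weakest dose with dependable loading. It may be near 0.3, though that figure has little evidence behind it. I'll compare all three lines there, slightly higher and at 200, choosing vacuoles by phase contrast and measuring their background-subtracted brightness at fixed, unsaturated exposure. Only unchanged brightness across that range earns a no.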